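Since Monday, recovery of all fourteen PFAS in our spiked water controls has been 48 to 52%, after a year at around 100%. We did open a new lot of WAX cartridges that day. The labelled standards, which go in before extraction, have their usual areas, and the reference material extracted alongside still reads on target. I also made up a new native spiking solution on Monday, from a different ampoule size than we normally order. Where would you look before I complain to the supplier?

Look at Monday's native spiking solution, which is almost certainly half the intended concentration. The labelled standards and reference material went through the new cartridges and behaved normally, which clears the WAX lot. A sorbent fault would also vary with chain length and head group, whereas a uniform 50% points to a factor of two in preparation.

I'd check in this order:

1. Compare the new ampoule's certificate with the old one and your worksheet. The different size may also have a different concentration, such as 1 rather than 2 µg/mL, so your usual aliquot would deliver half as much.

2. Check how much was transferred. If the procedure says to dilute the whole ampoule, one with half the volume gives exactly this result, even at the same concentration.

3. If the paperwork is right, check the flask size, pipette setting and any intermediate dilution, and confirm that the volume added to the controls hasn't changed.

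The quickest confirmation needs no extraction. Dilute the new spiking solution to a nominal mid-calibration level in your usual injection solvent, add labelled standards and run it against the existing curve. Run the old solution alongside if any remains. I'd expect about 50% from the new one and 100% from the old.

If so, remake it from the certified concentration using a measured aliquot, since ampoule fill volumes are often only nominal, and extract a fresh control. Should the new solution read 100%, check the pipette or syringe used to spike the controls. Contact the standard supplier only if a careful, independent dilution of the ampoule stock also reads half its certified value.

Meanwhile, quarantine Monday's solution and anything made from it. Above all, keep it out of new calibrants, where it would make the controls look right while doubling your sample results. This week's sample results are probably sound, but document the failed controls and their cause before releasing them.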